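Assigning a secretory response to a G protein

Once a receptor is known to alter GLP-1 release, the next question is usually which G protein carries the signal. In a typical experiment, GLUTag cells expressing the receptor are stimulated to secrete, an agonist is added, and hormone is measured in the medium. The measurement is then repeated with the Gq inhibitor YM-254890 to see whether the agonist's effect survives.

This reasoning requires a background stimulus that the inhibitor leaves alone. Forskolin with IBMX seems to qualify because it raises cAMP directly, yet YM reduces the resulting secretion even in cells lacking the receptor. The reduction persists at 100 nM, and its mechanism is unknown. It can conceal relief from inhibition or imitate the loss of stimulation. Arithmetically, losing a third of total output cancels an intact 50% boost.

The better starting stimulus is 300 nM phorbol 12-myristate 13-acetate (PMA). By activating protein kinase C downstream of Gq, it raises release roughly fourfold over two hours in 1 mM glucose, with no detectable suppression by YM.

Measure basal, PMA, and PMA-plus-agonist release with and without YM, in both receptor-expressing and control cells. After confirming that the PMA response is spared and the agonist effect is detectable, calculate 100 × (PMA plus agonist / PMA alone − 1) within each pretreatment. A smaller effect under YM supports Gq involvement. These observations rest on one cell line and one inhibitor, so other systems need their own stimulus-only check.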